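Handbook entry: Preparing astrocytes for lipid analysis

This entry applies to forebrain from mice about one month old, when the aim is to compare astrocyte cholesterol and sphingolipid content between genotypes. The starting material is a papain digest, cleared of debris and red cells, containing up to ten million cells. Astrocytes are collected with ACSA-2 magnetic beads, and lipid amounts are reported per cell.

Remove O4-positive cells before adding any ACSA-2 beads. Direct selection can deliver roughly 60% astrocytes alongside one-third oligodendroglia, whose lipids enter the extract. Prior depletion should bring these shares to around 85% and 6%.

Work in cold PBS with 0.5% BSA, incubate at 2–8°C and centrifuge at 300 × g for 10 minutes.

1. Apply Fc block for 10 minutes to limit nonspecific binding.
2. Incubate with the recommended dose of anti-O4 beads for 15 minutes to tag oligodendroglia. Wash and resuspend in 500 µL.
3. Pass through a rinsed, magnet-mounted MS column, followed by three 500 µL washes. Save all the liquid, because it contains the astrocytes.
4. Pellet, then incubate for 15 minutes with 10 µL ACSA-2 beads in 100 µL total. Earlier labelling would trap astrocytes in step 3.
5. Wash, then capture and elute on two successive fresh columns to shed unlabelled cells.
6. Stain each genotype for ACSA-2, O4 and viability, since uneven carry-over distorts comparisons.

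The expected purities have little replication behind them, so include an undepleted control on first use.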